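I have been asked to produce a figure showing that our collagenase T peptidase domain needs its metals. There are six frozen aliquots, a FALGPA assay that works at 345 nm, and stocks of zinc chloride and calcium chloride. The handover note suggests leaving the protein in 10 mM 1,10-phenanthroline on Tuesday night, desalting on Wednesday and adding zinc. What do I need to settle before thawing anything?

The chelator has to change. Overnight phenanthroline costs this domain about half its activity, and zinc, calcium or both will not bring it back. I'll use 10 mM EDTA overnight at 4 °C beside a mock, desalt, and give each nothing, 10 µM ZnCl₂, 10 mM CaCl₂ or both. Recovery should need both together. Plenty of activity survives chelation, so I expect roughly a fourfold rise from a nonzero baseline. Results differ between labs, so I'll check one aliquot against the mock given both metals before committing the rest.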